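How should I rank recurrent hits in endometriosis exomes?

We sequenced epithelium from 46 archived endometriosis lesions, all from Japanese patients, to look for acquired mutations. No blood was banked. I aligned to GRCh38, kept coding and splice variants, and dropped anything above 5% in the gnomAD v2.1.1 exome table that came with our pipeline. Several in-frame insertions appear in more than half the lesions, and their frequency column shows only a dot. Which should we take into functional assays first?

Best answer: Those dots, beside variants carried by most of your patients, need explaining first. A dot means that the lookup found no record. Your table was built on GRCh37, and even very common alleles can be missing, plausibly through liftover, coverage or indel calling. You may be ranking ordinary polymorphisms.

Normalize the calls and reannotate with current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Japanese panel. Use ancestry-matched frequencies, leave missing values as missing, and remove anything exceeding 5% in any source. Check recurrent survivors against a second Japanese resource if you can.

Updating the exome release alone could remove tens of percent more variants. The evidence for that size is narrow, so run both releases on identical calls and calculate 100 × (new removed − old removed) / old removed. Inspect quality flags and allele numbers for the extra removals, since databases contain artifacts too.

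Finally, flag a candidate as possibly inherited if over half its carriers have allele fractions of 40–60%. Only matched normal tissue can confirm that it was acquired.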